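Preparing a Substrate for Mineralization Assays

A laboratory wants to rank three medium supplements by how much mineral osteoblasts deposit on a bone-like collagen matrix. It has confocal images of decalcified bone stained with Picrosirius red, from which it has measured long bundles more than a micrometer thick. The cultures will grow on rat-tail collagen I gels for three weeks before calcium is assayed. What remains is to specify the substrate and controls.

The ranking can describe behavior on bone-sized fibers only if the substrate contains them. Collagen gelled alone forms a fine mesh, and the customary remedy, gelation at 4 °C, tends to enlarge fibers less than crowding does.

Use 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Combine equal volumes of collagen (2.25 mg/mL, pH 7.5) and PEG (about 400 mg/mL in PBS). Allow one hour at 37 °C, then rinse twice with PBS before seeding. A heavier PEG is no substitute: at unchanged occupancy, fibers become shorter and thinner as molecular weight rises, possibly through increased viscosity.

Because these trends rest on limited evidence, verify a batch by confocal reflectance before committing three weeks to it, running the same ridge detection on gel and bone.

Test every supplement and an unsupplemented control on that formulation, with cell-free gels to reveal passive calcium deposition. Expect bundled gels to be roughly five times stiffer than fine ones, so differences between those substrates cannot be assigned solely to architecture. Bone's density and alignment are not guaranteed either.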